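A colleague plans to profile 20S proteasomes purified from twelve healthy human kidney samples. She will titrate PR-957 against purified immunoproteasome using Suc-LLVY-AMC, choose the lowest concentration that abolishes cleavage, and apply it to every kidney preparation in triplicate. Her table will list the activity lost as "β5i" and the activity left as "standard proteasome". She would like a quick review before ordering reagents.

The tissue is kidney, yet the only calibrator is immunoproteasome. Intermediate proteasomes can make up 30–50% of the pool in healthy kidney, and they come in two kinds. As purified human 20S particles, the single intermediate (β1–β2–β5i) takes more PR-957 to shut down than either the double intermediate (β1i–β2–β5i) or immunoproteasome.

If her dose leaves the single intermediate partly active in these samples, her standard column will be too high by that subtype's share of activity times its uninhibited fraction. Supposing a share of one fifth, half of it unblocked, she would misplace a tenth of the total. Her β5i column will be correspondingly low if β5i, rather than another subunit, does that leftover cleaving. Simply adding a large excess is unsafe, since high doses inhibit standard β5.

I would revise the plan as follows.

1. Obtain single intermediate, for example by purifying it from standard-proteasome cells overexpressing β5i. Confirm by mass spectrometry that β5 is completely replaced.
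2. Using Suc-LLVY-AMC, titrate PR-957 on it, on standard proteasome, on immunoproteasome and on a known mixture of standard and single intermediate.
3. Run a second single intermediate series with a β1 inhibitor to see whether surviving cleavage depends on β1.
4. Keep her original dose if it already blocks the intermediate. If it does not, look for a higher one that leaves standard proteasome intact, beginning with a 30-minute pre-incubation at 1 µM and 37°C.
5. Assay each component alone at its amount in the mixture. The fraction of mixture activity removed should equal intermediate rate / (intermediate rate + standard rate).
6. Switch to an activity probe for β5i if no dose separates the two, or if the remainder yields to the β1 inhibitor.

She should rename the second column "PR-957-resistant activity" and complete this calibration before using any kidney material.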